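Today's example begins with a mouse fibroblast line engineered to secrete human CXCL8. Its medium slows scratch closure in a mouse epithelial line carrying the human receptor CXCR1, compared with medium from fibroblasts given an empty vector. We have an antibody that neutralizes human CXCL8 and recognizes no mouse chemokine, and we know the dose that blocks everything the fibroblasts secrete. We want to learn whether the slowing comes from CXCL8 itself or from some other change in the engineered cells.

Before you block anything completely, ask whether the control cells rely on it. When a normal amount of a chemokine helps cells move and a large amount hinders them, saturation can carry you straight past the healthy level. The cells stay slow, and you acquit the guilty molecule.

Can that happen here? Both lines come from mice, so the control wells contain no human CXCL8. Whatever mouse chemokines they rely on, our antibody leaves alone. Everything it can remove was added by the engineering, and so the ordinary saturating experiment is the right one.

Set up four groups, giving each medium either the full antibody dose or the same amount of isotype. Include serum wells as a positive control, and repeat with independent batches of medium. Then take the closure that the antibody recovers in engineered medium and divide it by the difference between the two isotype groups. If you get about one, CXCL8 in the medium explains the slowing. If you get about zero, start asking what else changed in those fibroblasts.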